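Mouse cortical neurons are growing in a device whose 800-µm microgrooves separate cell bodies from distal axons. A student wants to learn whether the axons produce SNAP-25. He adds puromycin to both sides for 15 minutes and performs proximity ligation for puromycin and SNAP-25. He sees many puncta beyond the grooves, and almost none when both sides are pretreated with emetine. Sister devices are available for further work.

**1. Has he shown where the protein was made?**

No. Somatic products would need to travel only 800 µm in 900 seconds, about 0.9 µm/s, which fast transport allows. Emetine on both sides suppresses every source, so origin remains open.

**2. Which experiment would tell him?**

He should label axons alone (A) and verify that their cell bodies remain essentially blank. Separately, he should label cell bodies alone, confirm somatic signal, and measure axonal crossover (S). Treated sides need lower volumes, equal pulses and immediate fixation. Axonal emetine before axonal puromycin defines background (B). Roughly 24 hours of axon-restricted SNAP-25 siRNA should reduce specific puncta.

**3. How should he interpret the counts?**

He compares puncta per tubulin-positive axonal area at matched distances across independent cultures. With unlabelled cell bodies, A > B supports local synthesis, and A > S adds confidence. S is never subtracted from A, because A lacks somatic labelling. A large (S − B)/(A − B) calls for retesting with a shorter pulse. Crossover evidence is sparse, so he cannot borrow another protein's ratio.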